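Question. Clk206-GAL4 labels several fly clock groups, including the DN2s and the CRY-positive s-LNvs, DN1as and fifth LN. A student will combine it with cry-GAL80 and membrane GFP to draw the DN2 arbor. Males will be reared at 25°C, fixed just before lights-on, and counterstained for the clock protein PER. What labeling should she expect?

Model answer. PER cycles and might seem an unreliable marker, but it is abundant at the chosen hour.

The weaker assumption is that an inhibited component contributes nothing. Inhibition often leaves some activity, which a sensitive readout enlarges. An overexpressed adrenergic receptor with an "uncoupling" mutation, for instance, still gives substantial calcium signals, probably because abundance and amplification make up for its defect.

Here, unrepressed GAL4 can fill neighboring neurons with GFP, making the DN2 arbor look too large. Which neighbors escape must be learned by observation, and probably depends on their GAL80 and GAL4 levels.

Expressing CRY does not guarantee silencing by cry-GAL80. In this genotype she should expect the fifth LN to go dark, while s-LNvs and DN1as remain alongside DN2s. She should keep every parent cell type as a candidate until stained brains show it unlabeled. After identifying somata by position and PER, she should subtract the known s-LNv and DN1a arbors, assign the separable remainder provisionally to DN2s, and confirm it with a cleaner driver.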